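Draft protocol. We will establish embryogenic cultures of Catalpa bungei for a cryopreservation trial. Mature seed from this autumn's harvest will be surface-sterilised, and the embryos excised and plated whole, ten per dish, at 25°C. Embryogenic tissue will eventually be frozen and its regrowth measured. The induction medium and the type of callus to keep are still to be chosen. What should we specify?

Comments. Loss of viability in storage is little concern with seed this fresh. The blanks matter more, because an unspecified step tends to be filled with whatever works in other species. Such defaults can fail in new material, and their selection rules can discard the very tissue that would have succeeded.

Here the default would be 2,4-D with little cytokinin, followed by picking yellow, friable callus. Mature C. bungei embryos give brown callus on that medium, and it dies on subculture, leaving nothing to freeze. The reason is unknown, and the evidence covers one genotype. Keep cytokinin dominant instead, and save green, compact callus, which yields embryogenic tissue only after further transfers.

1. Induce in darkness on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA). Expect a little over half the explants to form green callus.
2. Move that callus to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days.
3. Return the resulting yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and look for embryogenic tissue after 20 days.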